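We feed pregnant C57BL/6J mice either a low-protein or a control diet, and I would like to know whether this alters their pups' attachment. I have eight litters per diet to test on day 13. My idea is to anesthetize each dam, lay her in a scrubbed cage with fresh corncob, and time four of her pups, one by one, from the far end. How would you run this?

Your times will come from two events: the pup starts moving, and then it finds its mother. Fresh corncob alone can block the first. Most pups may freeze in spite of her smell, so both diets could pile up at the cutoff, or the more fearful group could appear less attached. I would proceed as follows.

1. Bag at least 120 cc of soiled bedding per litter, matching the collection spot and days since cage change.
2. For each pup, combine 30 cc from its own litter's bag with 100 cc of fresh corncob, and cover the floor evenly. This is the step that matters most.
3. Place the dam identically each time, keep her and the waiting pups warm, and film from above for five minutes.
4. Discard the bedding, clean and dry the cage, and repeat with the same recipe.
5. Compare diets with nonarrivals censored and litter accounted for, and score immobility on its own.

These amounts are workable but have not been optimized. Try them first on several spare untreated litters, checking that most pups reach the dam.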